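A protein with two neighbouring phosphates can lose one and still bind the same antibody. A drug may therefore shrink the double form, swell the single form and leave the Western band unchanged. Measuring each by mass reveals the response.

I also read that a wrong-sided rubber hand, brushed alongside someone's visible hand, feels less like their own although touch still seems doubled. Averaging the two ratings blurs the ownership effect. Either way, one number conceals components that disagree.

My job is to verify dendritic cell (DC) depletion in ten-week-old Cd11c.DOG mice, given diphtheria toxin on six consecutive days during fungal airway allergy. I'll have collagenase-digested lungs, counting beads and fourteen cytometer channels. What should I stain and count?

"DCs" covers several populations, and a gain in one would subtract from a loss in another. Here conventional DCs dwindle like the double form, while CD64+ inflammatory DCs accumulate like the single, though that needn't imply conversion. The touch rating merely stays put, but these cells can exceed control numbers enough that neither MHCII+CD11c+ nor CD11b+ counts fall. I'd wrongly blame the toxin.

So I must judge depletion on XCR1+ cDC1s and Mgl2+ cDC2s. I'll add XCR1, CD11b, Mgl2, CD26 and CD64 to MHCII and CD11c, and exclude macrophages by marker combinations, keeping the CD26-low CD64+ DCs visible. Then I'll plot each subset's absolute count beside the totals, against equally challenged, toxin-treated wild types.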